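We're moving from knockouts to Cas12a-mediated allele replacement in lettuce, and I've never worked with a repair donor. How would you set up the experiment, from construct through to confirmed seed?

I would deliver Cas12a and a geminiviral replicon donor by Agrobacterium, and plan for precise replacement in around 1% of transformants or fewer. First check whether base or prime editing could make your change, as either may be easier for a few bases.

1. Sequence the locus in your own cultivar. Test three or four guides with TTTV PAMs in protoplasts, and pick the most active one cutting close to the change, ideally within 10 to 20 bp. For a long replacement, cut at both ends.
2. Use an intron-containing, temperature-tolerant LbCas12a (D156R) under a parsley ubiquitin promoter, with ribozyme-flanked guides and kanamycin selection.
3. Give the donor homology arms of 500 to 1,000 bp. Add silent changes that destroy the PAM or seed to prevent recutting, plus a diagnostic restriction site. Place it in a bean yellow dwarf virus replicon to raise its copy number.
4. Transform several hundred cotyledons from seedlings about five days old. Co-cultivate for two or three days, then select on MS with roughly 0.1 mg/L NAA, 0.1 to 0.5 mg/L BAP, 50 to 100 mg/L kanamycin and timentin. A few days at 28°C can improve cutting.
5. Screen 200 or more independent shoots at both junctions, pairing an edit-specific primer with one outside the arm. Include wild-type DNA spiked with donor, because abundant donor can create false junctions during PCR. Make sure the outer primers bind nowhere in the construct, or recombined donor could give a real junction that this control misses.
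6. Amplify and sequence the whole locus from positives, including those with oversized junctions, since repair is often precise on only one side. If space is short, favour positives with no intact target site left. That probably marks strong, early cutting and better odds of inheritance, though only progeny testing will tell.
7. Self the best plants and genotype about 48 T1s each, checking that the junction segregates with the target locus. With one unlinked T-DNA and a heterozygous edit, about one in 16 will be homozygous and transgene free. Test for Cas12a, replicon, backbone and stray donor, then confirm in the T2.

If the replicon hampers regeneration, use a plain T-DNA donor flanked by guide sites. If you need to avoid transgenes and can regenerate protoplasts, use Cas12a ribonucleoprotein with an 80 to 120 base single-stranded donor for small changes.

Keep T0s that still have an uncut allele as a reserve, as replacement can occur in their progeny.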